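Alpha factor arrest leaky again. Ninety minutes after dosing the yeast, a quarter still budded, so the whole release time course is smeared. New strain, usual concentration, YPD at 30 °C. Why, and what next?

My bet is that the new strain is BAR1+ and your usual dose was set for a bar1 deletion. Bar1 protease destroys alpha factor, so wild type needs about 5 to 10 µg/ml, against 50 to 100 ng/ml for the mutant. Check the genotype. If it is BAR1+, wash the cells into fresh YPD, dose at an OD600 of about 0.2, and add a second dose after an hour.

Ninety minutes may also be too short, as that is barely one cycle for a healthy strain. Allow two to two and a half hours, and release only once at least 95% are unbudded and shmoos are appearing.

To distinguish these, run the usual and high doses beside your old strain, counting buds every 30 minutes for three hours. New small buds after an initial fall mean escape, while a steady decline in large buds means you need longer. If the old strain fails too, replace the peptide. Sonicate briefly before counting, because unseparated G1 pairs look budded.

If a fraction never responds, restreak and test single colonies for MATa, since the culture may be mixed. If escape persists, use YPD at pH 3.9 to limit Bar1 activity, or delete BAR1. For a sharp release, wash twice in warm medium and add about 50 µg/ml pronase.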